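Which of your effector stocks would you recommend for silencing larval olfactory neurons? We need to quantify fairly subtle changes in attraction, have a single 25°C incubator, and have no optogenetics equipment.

I'd use UAS-Kir2.1, ideally the GFP-tagged version. It hyperpolarizes neurons, works at 25°C without extra equipment, and lets you check expression directly. Cross it to Orco-GAL4 for broad olfactory silencing, or to a specific Or-GAL4 for one neuron type.

For subtle differences, the setup matters as much as the effector:

- Backcross the driver and effector into the same background for five or six generations, and test both parental controls in every session.
- Use about 20 to 30 feeding third instars per agar plate, score after five minutes, and alternate the odor side.
- Start with 15 to 20 plates per genotype over several days, treating each plate as one replicate.
- Choose a dilution that gives controls a preference index near 0.4 to 0.6, since strong odors recruit other receptors and mask defects.

Run Orco-GAL4 > Kir2.1 first to confirm that attraction falls sharply, and check crawling on an odor-free plate.

UAS-TNT is a good alternative if Kir2.1 silences incompletely or you want independent confirmation. Run its inactive partner alongside, but take normal attraction from the parental controls, because expressing even the inactive toxin can sometimes weaken responses to dilute odors. Both Kir2.1 and TNT act throughout development, but I'd accept that here. Shibire-ts needs testing at around 32°C, which itself changes larval behavior, and GtACR1 needs light.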